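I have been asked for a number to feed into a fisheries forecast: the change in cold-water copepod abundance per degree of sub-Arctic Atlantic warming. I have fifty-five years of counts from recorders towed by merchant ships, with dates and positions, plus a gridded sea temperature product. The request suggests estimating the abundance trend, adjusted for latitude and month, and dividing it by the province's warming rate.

That division assumes the towed waters warmed with the province. Did they? Ships change routes, and my latitude term cannot see an east–west shift. Ten degrees of longitude toward colder water, at 0.1°C per degree, would subtract a whole degree, enough to erase the warming over my record. In this province I should expect flat or falling sampled temperatures, so my ratio could even have the wrong sign.

First I need two extracts from the one grid: the cells and months towed, weighted like my counts, and all cells and months. To each I will fit temperature = month effect + a × centered latitude + b × year + error, then compare the two values of b and their intervals.

If they disagree, I will plot longitude against year and refit on consistently sampled cells, since route drift is only a likely explanation. If the gap survives, I cannot supply a response per degree of provincial warming. I will give the forecasters an abundance trend for the sampled locations, warning that the ships may have entered different communities.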